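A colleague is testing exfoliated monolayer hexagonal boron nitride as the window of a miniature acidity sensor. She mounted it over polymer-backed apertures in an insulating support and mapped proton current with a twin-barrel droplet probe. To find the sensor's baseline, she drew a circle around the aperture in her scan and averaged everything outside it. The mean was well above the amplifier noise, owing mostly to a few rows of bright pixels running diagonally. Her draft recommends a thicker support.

The recommendation is premature, because a sound support can give this map. Where the crystal wrinkles, it leaves a hollow underneath. Protons that cross the monolayer there can run along the hollow to any aperture it meets, probably through trapped water. Her circle would count that real transport as baseline.

The most useful addition is an atomic force microscopy survey of height and adhesion. It must be made with the polymer already applied, since coating introduces wrinkles, and it must extend to adjacent apertures, since a line may be fed from beyond her scan. The ridges to look for stand a few nanometres tall and are tens of nanometres across.

Before comparing images, she should verify that the area really is one layer thick. She should also recompute each pixel from the settled part of its trace, for instance the final 100 ms of 500 ms, and check that the barrel-to-barrel current shows equal wetting on and off the diagonals. Exposed polymer should give a much larger signal, and a thick flake should give none.

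She should then superimpose current and topography. If a diagonal sits on a ridge leading to an aperture, channel transport is the likely reading. It will look broader than the ridge because the droplet sets its width. Bright pixels lacking such a connection are the ones to examine for leaks or damage.

The baseline should come from flat supported crystal clear of ridges and aperture edges. Separate histograms of log current for that area, supported wrinkles, suspended wrinkles, rims and featureless suspended crystal will show where the excess lies.

Such conduction has rarely been observed, and its usual size and range are unknown, so it needs checking on this device. If the flat areas sit at the noise floor and every diagonal connects, the map gives no reason to change the support.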